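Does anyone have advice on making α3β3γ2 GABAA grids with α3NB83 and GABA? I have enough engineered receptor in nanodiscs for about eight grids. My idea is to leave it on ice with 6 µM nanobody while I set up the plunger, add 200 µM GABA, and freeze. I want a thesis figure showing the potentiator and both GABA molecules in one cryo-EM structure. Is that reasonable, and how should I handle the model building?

Put the GABA in first. Your proposed order leaves one agonist pocket closed with no visible GABA, even though α3NB83 binds away from both. Reversing it gives density in the two pockets.

1. Preincubate the receptor in 200 µM GABA, then add nanobody to 5 to 7 µM. Your 6 µM is fine, and it will still bind.
2. Find all the nanobody's contacts in the map, including glancing ones. The β subunit it touches has the pocket to worry about.
3. Choose a contour that makes GABA obvious in one pocket, and keep it for the other.
4. Fit GABA only into supporting density. A shut loop C and a bound-looking backbone are insufficient, though missing density does not exclude low occupancy.

As for why, the best guess is that the nanobody tilts the β subunit and lowers loop C before GABA can enter. That has not been demonstrated. GABA could be getting in and showing poorly through local disorder or differences between datasets, although its visibility in the other pocket, and with the reversed order, argues against that. The uncertainty affects what you can claim in your thesis, but the recipe stays the same.

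If you ever need nanobody first, split one prep into replicates of both orders, with silent-binder (α3NB77) and nonspecific-binding controls. Measure radiolabeled GABA binding without washes, at your grid concentrations and timings. A reproducible drop with nanobody first, to as little as about half, indicates real occupancy loss, so return to GABA first. If binding matches, recheck map quality before declaring a pocket empty. Should background force you to use less GABA, stay near saturation, and remember that a deficit there may not carry over to grids.

The effect is known for this nanobody with engineered receptors in nanodiscs at 200 µM GABA, and is not established in cell membranes or at other concentrations. Expect a closed channel gate with either order. For your figure, make all eight grids with GABA first and confirm each pocket before building.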